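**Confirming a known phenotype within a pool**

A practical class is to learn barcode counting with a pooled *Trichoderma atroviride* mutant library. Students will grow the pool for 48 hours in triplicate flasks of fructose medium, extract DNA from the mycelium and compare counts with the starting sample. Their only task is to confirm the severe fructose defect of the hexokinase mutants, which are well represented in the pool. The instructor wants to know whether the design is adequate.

Most people would reach for shaken flasks, and for this exercise they would be right.

Culture format becomes a concern when a *T. atroviride* pool is used to discover or rank genes across the library. Scores against the starting sample then correlate at roughly 0.1 between liquid replicates, compared with roughly 0.6 for new conidia from agar. Such a project warrants trying both formats first, with test medium scored against control medium.

The class, however, is examining one severe, known defect in sugar utilization, and defects of that kind score similarly in liquid and on plates. Waiting for conidia would add 36 hours without changing the answer.

Students should normalize the counts for sequencing depth, calculate the log2 ratio of final to starting abundance for the hexokinase barcodes, and confirm strong depletion in each flask. Weak agreement among the remaining genes would not overturn that finding. The instructor should run the practical in liquid as designed.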